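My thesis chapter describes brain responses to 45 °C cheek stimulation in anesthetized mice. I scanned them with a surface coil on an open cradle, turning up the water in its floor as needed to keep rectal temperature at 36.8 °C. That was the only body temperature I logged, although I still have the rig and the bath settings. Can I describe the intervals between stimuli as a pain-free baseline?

Not yet. Floor heating forces the replacement heat through a small contact area, which can reach a noxious 44–47 °C while the back remains around 35 °C. Cradles differ greatly, so recreate your settings with a mouse in the bore. Once its core is stable, measure between skin and cradle directly over the pipes, using a thin fiber-optic probe calibrated in the magnet. If it reads above about 39 °C, report a possible confound. For further scans, enclose the animal in air near 36 °C so the floor can run cooler, and recheck.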